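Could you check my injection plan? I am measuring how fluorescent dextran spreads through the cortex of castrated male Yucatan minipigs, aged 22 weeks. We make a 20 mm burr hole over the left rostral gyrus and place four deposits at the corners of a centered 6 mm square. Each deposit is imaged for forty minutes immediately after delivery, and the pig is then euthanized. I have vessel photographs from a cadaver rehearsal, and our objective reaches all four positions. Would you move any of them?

I would keep your centered square. Placement needs more thought when a growing pig recovers and is imaged weeks or months later. By then, skull remodeling can leave the lateral cortex beneath bone, which is why such injections belong toward the midline side of the hole. Your recordings begin immediately and finish within one operation, so the bone has no time to change.

Here is how I would run the day.

1. Center the hole over the cortex you want to sample, and open the dura gently.
2. Confirm objective clearance at each corner, since bone thickness varies among animals.
3. Mark the corners on a fresh vessel photograph, adjusting any that fall on a vessel.
4. Inject and image each site in turn, keeping volume, depth and acquisition settings constant.
5. Keep ventilation steady, because changes in CO2 alter brain volume and can move your focal plane.

The wide spacing helps keep dye from one deposit out of the next recording. If a site looks blank, check for a blocked pipette, reflux or incorrect focus.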